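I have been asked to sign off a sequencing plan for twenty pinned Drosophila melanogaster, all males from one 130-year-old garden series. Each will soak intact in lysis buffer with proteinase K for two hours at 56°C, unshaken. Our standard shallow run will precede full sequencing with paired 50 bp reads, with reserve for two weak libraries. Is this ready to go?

One modest failure allowance covers a whole batch of air-dried bodies. That can fall short if some are larger, since they may dry late and deteriorate further. In Drosophila those would be the females, for which I'd allow a third to a half coming out weak.

But this series is entirely male, and one in ten is the ordinary starting allowance for males. Their size is no objection, because a 1 mg fly can furnish a good genome at this age. Experience varies between labs, and our routine shallow run already checks how these specimens have fared. I'll approve the plan unchanged, with the twenty males and reserve for two.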